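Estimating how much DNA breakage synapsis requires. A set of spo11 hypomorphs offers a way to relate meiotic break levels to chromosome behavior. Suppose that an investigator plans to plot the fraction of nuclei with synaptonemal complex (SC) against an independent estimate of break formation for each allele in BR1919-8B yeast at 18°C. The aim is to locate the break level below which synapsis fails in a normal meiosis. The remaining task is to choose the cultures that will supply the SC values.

The threshold can be no better than the synapsis scores beneath it, and these should come from unarrested cells. Cultures lacking NDT80 are tempting because they accumulate in prophase. Yet holding them for 48 hours at this temperature converts some severe hypomorphs from sporadic partial SC to at least some SC in nearly every prophase nucleus. Such points rise on the plot, making normal synapsis appear to need fewer breaks than it does. Since laboratory experience shows other alleles responding little, no single correction will repair the curve. Nor will wild type expose the error, as its synapsis is complete in either case.

Rough staging by Red1 is advised instead, without a head-to-head test of ranking accuracy behind it. Sporulate isogenic NDT80 diploids at the same 18°C used for the break estimates, because many alleles are cold sensitive. Spread at 30 hours, near the SC peak, and stain for Red1 and Zip1. Among at least 100 Red1-positive nuclei per strain, count those with no SC (zero or one Zip1 line), partial SC (two or more) and full SC (lines throughout). Estimate the threshold from these fractions.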